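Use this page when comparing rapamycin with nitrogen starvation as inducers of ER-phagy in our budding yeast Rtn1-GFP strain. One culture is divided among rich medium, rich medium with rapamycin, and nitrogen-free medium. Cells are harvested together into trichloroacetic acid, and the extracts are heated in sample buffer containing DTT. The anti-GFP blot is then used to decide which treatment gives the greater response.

1. Check when DTT was added. In living yeast it can inhibit vacuolar proteolysis, hiding delivered ER and making microscopy necessary for ranking. Here it touches only extracts, after cleavage has stopped, so the usual blot is appropriate.
2. Calculate free GFP / (free GFP + full-length reporter) from unsaturated bands, because saturation distorts the fraction.
3. Subtract the untreated fraction to remove basal turnover.
4. Rank the treatments by that value, repeating with independent cultures to confirm that the difference is reproducible.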